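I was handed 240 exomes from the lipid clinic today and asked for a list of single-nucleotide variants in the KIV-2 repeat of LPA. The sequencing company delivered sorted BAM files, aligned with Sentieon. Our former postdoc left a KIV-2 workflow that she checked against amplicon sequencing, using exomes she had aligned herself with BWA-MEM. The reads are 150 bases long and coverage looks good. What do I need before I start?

The tempting start is to extract KIV-2 reads from these BAMs, since they get realigned to one unit anyway. But the first alignment decides which reads I get. Missing reads stay missing, and intruders from neighboring kringles become false variants. Even a BWA-MEM reimplementation may cost tens of F1 points, though evidence is thin and settings or reference could be responsible. So I will group each entire BAM by read name, convert to paired FASTQ, and remap genome-wide with her exact aligner, version, options, and reference. I can skip that only if a subset processed both ways gives matching calls.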